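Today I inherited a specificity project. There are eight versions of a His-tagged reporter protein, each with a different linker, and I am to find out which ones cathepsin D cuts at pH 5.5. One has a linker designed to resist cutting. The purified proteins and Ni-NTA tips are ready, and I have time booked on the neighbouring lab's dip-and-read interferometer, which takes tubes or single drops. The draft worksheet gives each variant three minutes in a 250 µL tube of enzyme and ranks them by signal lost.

The poor substrates worry me most. At pH 5.5 the tag is only loosely held by the nickel, and a tube will drain off a few percent of the protein per minute. Over three minutes, even the resistant linker would seem to be cut. I could end up ranking how well the constructs stay attached.

In a 4 µL drop, net shedding should essentially cease. Presumably the freed protein finds the surface again in a volume some sixty times smaller, while a severed reporter has no tag to bring it back. So I need the tip already settled in a drop before it meets enzyme.

I am rewriting the worksheet, with one buffer, no carrier protein and 2200 rpm throughout.

1. I zero the tip for 30 seconds in a 250 µL tube.
2. I load a variant to saturation from a drop, beginning with 14 µM for 60 seconds, and check that the heights match across variants.
3. I wash away the surplus for 60 seconds in a tube. It will still be sloping when I stop, which is fine.
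4. I wash for 30 seconds in a clean 4 µL drop. I expect a step from the change of vessel and then a horizontal line.
5. I replace the liquid with 4 µL of cathepsin D.
6. I fit around 2 to 10 seconds, adjusting to stay linear, and record −Δsignal/Δtime in nm/s minus that variant's own drop blank. I will not project the tube slope forward.

I cannot take flatness for granted. The support for it is thin, it comes from one family of fusions in very salty buffer, and rebinding is only an inference. Each variant therefore gets a buffer run and a run with pepstatin-blocked enzyme for the full reading time, with the inhibitor's solvent matched in the last wash. If those sink, I will switch capture chemistry.

No drop should sit longer than about five minutes. I will choose an enzyme level at which the fastest variant's rate is still proportional to it, and report relative initial rates, leaving Km and kcat to another assay.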